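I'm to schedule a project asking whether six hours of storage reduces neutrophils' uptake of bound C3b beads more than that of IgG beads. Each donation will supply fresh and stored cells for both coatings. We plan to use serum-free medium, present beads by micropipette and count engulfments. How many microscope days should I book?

Donor variation is the obvious worry, but every donation supplies its own controls.

I'm less comfortable with our making the contact on the cell's behalf. If an assisted response needs only part of a cell's capacity, much can be lost before the score falls. Weakened bacteria can kill flies just as their parent does at a fully lethal dose, probably because they still overwhelm the defences.

Our pipette could be that dose. It can make C3b and IgG look alike even though suspended neutrophils internalize bound C3b beads less efficiently, perhaps because handling or prolonged contact urges them on. I suspect it could hide storage damage too, and we'd call the cells unharmed.

So I'll book the cytometer, and request microscope days only for mechanics. At each time point I'll shake ten Atto647-oligonucleotide beads per cell for 20 minutes at 37°C. Then I'll split samples on ice, allow ten minutes with buffer or 1 µM complementary quencher, and fix. I'll compare the fraction of mean cell fluorescence protected from quenching. That means one session per donor, after a pilot to find matched coating densities below the plateau.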